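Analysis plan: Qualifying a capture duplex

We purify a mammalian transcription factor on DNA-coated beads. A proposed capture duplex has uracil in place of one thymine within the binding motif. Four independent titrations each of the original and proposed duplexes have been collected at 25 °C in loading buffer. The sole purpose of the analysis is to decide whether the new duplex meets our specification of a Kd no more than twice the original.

We will calculate Kd(U)/Kd(T), derive its confidence interval from the log-transformed replicates, and accept the duplex if the upper limit is at most two.

An unchanged uracil affinity can mislead when it is taken to show that a methyl goes unrecognized, because a rearranged complex may offset the loss. Our specification concerns only net affinity, which these titrations measure directly however the protein achieves it. Methylcytosine comparisons and footprints therefore could not alter the decision and will not be run. The report will state the ratio and whether the duplex passes.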